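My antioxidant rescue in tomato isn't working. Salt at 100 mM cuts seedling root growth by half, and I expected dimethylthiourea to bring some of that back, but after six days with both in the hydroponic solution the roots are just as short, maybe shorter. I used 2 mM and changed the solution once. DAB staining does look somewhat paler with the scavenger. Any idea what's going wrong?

Most likely, six days of 2 mM dimethylthiourea (DMTU) is inhibiting growth itself and cancelling any benefit. The paler DAB suggests that it is getting in and lowering peroxide, so I wouldn't raise the dose. These are the causes I'd consider, in order:

- The treatment is too strong or too long. Roots need some reactive oxygen to elongate and acclimate to salt, and thioureas have side effects. Try a lower dose, or a 12 to 24 hour pretreatment.
- There is little oxidative inhibition to rescue. Much of the growth loss at 100 mM NaCl is osmotic and ionic, which a scavenger won't fix. Adding salt in two or three daily steps reduces shock, and about 75 mM may leave more room for rescue.
- The solution is deteriorating. With only one change, DMTU levels, pH and oxygen can all drift. Renew it every two days from fresh stock, aerate it and hold the pH near 5.8.

The quickest test is 0, 0.1, 0.5 and 2 mM DMTU, each with and without salt. Use at least three containers per treatment, since the container is your replicate, and about five seedlings in each. Photograph the roots at the start and daily, and compare new growth, because final length can hide an early benefit.

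If DMTU alone shortens roots, use the highest dose that doesn't. A real rescue should improve growth proportionally more with salt than without it. If a harmless dose makes DAB paler but leaves growth unchanged, peroxide probably isn't the main limit. Stain all groups together for the same time, and compare the same root zone.

As a fallback, try ascorbate at 0.25 to 0.5 mM, pH-adjusted and replaced daily. If that also fails, compare salt with roughly 180 mM mannitol, which is about osmotically equivalent. Similar inhibition would point to water stress, and a well-controlled lack of rescue would be a result worth reporting.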